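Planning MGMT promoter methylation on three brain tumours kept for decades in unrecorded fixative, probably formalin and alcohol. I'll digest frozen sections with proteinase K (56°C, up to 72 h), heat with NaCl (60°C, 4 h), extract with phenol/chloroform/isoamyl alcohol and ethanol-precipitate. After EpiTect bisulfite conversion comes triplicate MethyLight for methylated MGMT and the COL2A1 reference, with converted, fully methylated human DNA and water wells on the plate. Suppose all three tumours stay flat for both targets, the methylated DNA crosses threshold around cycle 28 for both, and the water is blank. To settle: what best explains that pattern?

My first thought is whether a reagent or instrument fault could silence everything. It would have to spare the methylated control while abolishing both assays in every tumour replicate. With that control crossing around cycle 28 for both targets, I can dismiss a general run failure.

Could the tumours simply be unmethylated? That would explain a flat MGMT trace, but COL2A1 amplifies converted DNA regardless of methylation, so it should still appear. Its absence points me to the template. Decades in probable formalin, which acidifies if unbuffered, leave DNA cross-linked, depurinated and fragmented. Long digestion and heating can release it but cannot mend breaks, and bisulfite destroys more.

I also wonder about inhibitors, since the control did not share the tumours' extraction. However, precipitation and the EpiTect column should remove most carryover, making complete inhibition in all three less likely. Spiking control DNA into each eluate would check this.

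My best explanation is that too little amplifiable DNA survives prolonged fixation and subsequent conversion. I would report all three as not evaluable, with MGMT methylation status unknown. Before using more tissue, I would try a short-amplicon PCR on the unconverted extracts to see whether usable DNA was recovered at all.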